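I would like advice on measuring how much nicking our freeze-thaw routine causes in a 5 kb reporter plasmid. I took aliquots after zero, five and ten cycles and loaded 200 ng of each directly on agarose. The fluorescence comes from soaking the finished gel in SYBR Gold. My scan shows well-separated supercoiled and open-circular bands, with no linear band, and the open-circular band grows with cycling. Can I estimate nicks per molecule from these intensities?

The standard band-fraction analysis suits this experiment. Fluorescent nick assays need extra purification when a polymerase labels the DNA with a dye-dUTP whose impurities can comigrate with it and pass for incorporation. You stained the gel after the run, and no dye-dUTP entered your samples. There is therefore no reason to add a gel-filtration step.

Start with an unsaturated scan and integrate both bands in each lane, subtracting nearby gel background. Supercoiled and open-circular DNA can take up stain differently, so compare equal masses of the two forms and apply a correction if needed.

Calculate the intact fraction as f = supercoiled / (supercoiled + open circular). If nicks occur randomly and independently, their mean number per plasmid is −ln(f). The number added by freezing and thawing is −ln(f / f₀), where f₀ belongs to your zero-cycle aliquot.

Plot that value against cycle number, using separately frozen aliquots as replicates. Be cautious with any lane whose supercoiled band is barely detectable, since small background errors then have a large effect on the logarithm.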